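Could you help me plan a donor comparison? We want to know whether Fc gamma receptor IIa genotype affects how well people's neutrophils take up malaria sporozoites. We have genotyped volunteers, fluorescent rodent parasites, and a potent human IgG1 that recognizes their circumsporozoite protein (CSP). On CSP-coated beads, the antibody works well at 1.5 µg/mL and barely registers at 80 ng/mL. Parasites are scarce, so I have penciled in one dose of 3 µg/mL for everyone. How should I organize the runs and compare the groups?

An uptake signal arises when antibody coats a target densely enough to engage a neutrophil's Fc receptors. Once coating is abundant, efficient and inefficient cells may give much the same reading. Live sporozoites can be well coated at a few ng/mL even when beads need around a hundred times more or beyond. Your 3 µg/mL could therefore hide a genotype effect, and it may kill parasites outright. Settle the dose before booking the volunteers.

1. Run a pilot with a few donors at 125, 25, 5, 1, 0.2 and 0.04 ng/mL. This deliberately starts near the point where your beads stop responding.
2. Give about 10,000 sporozoites per well 25 minutes with antibody at 37°C. Spin them together with 10,000 neutrophils, incubate for 25 more minutes, and measure the percentage of parasite-positive cells.
3. Choose one volume and parasite count for the whole project, since the parasites can use up dilute antibody. Each has about 4 × 10⁶ × concentration (ng/mL) × volume (µL) ÷ parasite count IgG molecules available, or 24,000 at 1 ng/mL in 60 µL.
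4. Stay with one tissue source. Midgut sporozoites tend to be eaten more readily than salivary gland ones, which could mimic a donor effect.
5. Check that an Fc-silent variant such as N297G falls to the no-antibody level. If you can spare parasites, stain for bound human IgG and test top-dose viability without neutrophils.
6. Trust your pilot over my range, which is extrapolated from slim evidence. Dilute further if all doses look high, or go upward with viability checks if the curve keeps climbing. Then refine the midpoint with smaller steps.
7. Test every donor at that midpoint, adding a dose on either side if possible. Mix genotypes within each day, subtract each donor's background, and compare groups with the donor as the unit and day as a blocking factor.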